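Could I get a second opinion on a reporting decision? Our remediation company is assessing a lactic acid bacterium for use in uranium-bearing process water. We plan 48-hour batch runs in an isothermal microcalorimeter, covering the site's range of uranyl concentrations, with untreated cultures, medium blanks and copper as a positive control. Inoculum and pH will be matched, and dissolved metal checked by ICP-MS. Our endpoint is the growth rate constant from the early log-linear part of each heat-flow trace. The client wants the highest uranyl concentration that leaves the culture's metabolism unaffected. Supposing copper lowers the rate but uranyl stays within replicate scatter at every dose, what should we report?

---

The copper response would show that the assay can detect slower early growth. Matched inoculum and pH remove obvious confounders, and blanks account for heat from the medium. Uranyl precipitating with phosphate could produce a false negative, but ICP-MS should reveal that, although dissolved uranium may still be largely complexed.

What troubles me is the step from growth rate to metabolism. Using the early rate constant as a toxicity measure assumes that a poison acts promptly and that any metabolic disturbance slows division. Copper can satisfy both conditions without uranyl doing so. The slope of log heat flow is also insensitive to a constant change in heat per cell, so cells could spend more energy while doubling just as quickly.

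A fermenting lactic acid bacterium lacks much of the respiratory machinery that metals often disrupt, which makes unchanged early growth plausible. Meanwhile, uranyl can bind to cell walls and phosphate groups over time. The culture also produces lactate and acidifies its medium, changing uranium speciation even when the starting pH is matched. Effects could therefore emerge only later, in the height or timing of the peak, the transition to stationary phase or the total heat. I consider that a real risk, though I cannot predict its size, and the chosen endpoint would miss it.

The necessary data will already be in the 48-hour traces. I would compare peak heat flow, peak timing, late curve shape and integrated heat against untreated cultures, using a tolerance agreed beforehand. On the rate constants alone, report that no effect on early exponential growth was detected up to the highest measured dissolved concentration, with the confidence interval. Give the client a concentration for unaffected metabolic heat output only after the full comparison, as the highest dose up to which those measures also stay within tolerance in this medium.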